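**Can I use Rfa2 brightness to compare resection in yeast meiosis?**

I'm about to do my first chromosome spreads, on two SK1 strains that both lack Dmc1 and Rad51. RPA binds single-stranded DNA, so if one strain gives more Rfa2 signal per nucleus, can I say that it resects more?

**Best answer:** Not from that alone. Expect large Rfa2 clumps where DAPI is sparse. They also turn up frequently in rad50S, which can't resect, so some staining arises without any resected breaks.

Score them separately from foci and tracks in at least 100 Zip1-positive nuclei per strain, and run matched rad50S slides. To answer your actual question, probe a Southern for CCT6. Bands above the parental one report long resection, so take their share of the lane minus the share at 0 h. Measure break levels separately, then compare your strains on those numbers.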